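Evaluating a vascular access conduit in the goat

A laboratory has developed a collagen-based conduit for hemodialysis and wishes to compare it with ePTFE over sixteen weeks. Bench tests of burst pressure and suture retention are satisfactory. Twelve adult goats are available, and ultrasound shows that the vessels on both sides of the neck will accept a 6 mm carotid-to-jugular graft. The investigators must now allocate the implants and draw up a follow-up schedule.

Placing both materials in each goat looks economical, but engineered conduits and ePTFE both provoke stenosis near the venous anastomosis. Both jugular outflows can narrow within about four weeks. If collateral veins cannot drain the head, the brain swells and the animal may be lost.

1. Implant one graft per goat. This is the most important decision. Preserve the opposite jugular, using a sham operation only if a surgical control is needed.
2. Randomize material and side. Here, each material goes into six goats, three on the left and three on the right. Treat this as a feasibility study, and enlarge it to compare patency.
3. Where bilateral implantation is unavoidable, set neurological humane endpoints and observe a small initial group beyond four weeks. Enroll n/(1 − p) goats to finish with n. Taking the loss fraction p provisionally as one third, twelve completers require eighteen. Revise p with experience.
4. Image the grafts and both jugulars weekly. Narrowing on both sides threatens the brain first, so arrange prompt veterinary review and closer checks even if the goat is alert and flow is good. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies, whether or not a graft has occluded.
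5. Section the venous anastomosis and outflow vein before blaming thrombosis, since neointimal hyperplasia alone can close a graft. Examine the brain whenever an animal dies early.
6. Recalculate patency with all implanted grafts in the denominator. Losses from stenosis are not random, so a figure based on survivors is too high.

The evidence is sparse and varies among laboratories, and the true frequency of this complication is unknown. Use your early scans and necropsies to see whether it applies to your model. These steps are reasoned precautions, and they will not stop the grafted vein from narrowing.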